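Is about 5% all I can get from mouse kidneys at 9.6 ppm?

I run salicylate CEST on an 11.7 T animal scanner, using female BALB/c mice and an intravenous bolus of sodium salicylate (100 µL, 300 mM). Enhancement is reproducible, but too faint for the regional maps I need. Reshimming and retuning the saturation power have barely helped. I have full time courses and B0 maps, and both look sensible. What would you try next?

Contrast in a living kidney depends on how much salicylate ends up there, and injecting salicylate itself does not necessarily maximize that amount. A precursor can do better if it converts quickly and distributes more favorably.

Try aspirin DL-lysine at the same molar dose. It is easily dismissed because aspirin lacks the exchangeable phenolic proton, but esterases in blood and liver uncover that proton within minutes. You can expect a steeper climb and something like triple your present contrast.

Make it fresh at 300 mM in sterile water, which is about 98 mg/mL. Check tolerability first, since 100 µL amounts to a substantial aspirin dose of around 240 mg/kg.

Before injecting, record a B0 map, unsaturated M0 images and a baseline series at +9.6 and −9.6 ppm. Use a 3-second, 6 µT saturation pulse and a repetition time of 10 seconds. Give 100 µL by vein, then keep switching between the offsets for 60–70 minutes. Don't be discouraged by less than 2% at six minutes, because the maximum comes at 30–40 minutes with either compound.

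For each saturated image Mz, compute ST = 1 − Mz(+9.6 ppm)/M0 and take away the average preinjection ST. Smooth out motion with a moving average, starting around 20 images and narrowing it if your first curves show a smeared upslope. A muscle region should remain almost flat. Salicylurate and the glucuronides won't contribute at this offset, although 2,5-dihydroxybenzoate at 8.5 ppm can spill over a little. You can look for it by mass spectrometry of the tissue.

The size of the benefit is only loosely established, and only for healthy mouse kidneys, so run a few matched salicylate animals alongside. Lower albumin binding is a plausible but unproven cause. Before making any mechanistic claim, correct for T1 and test lysine alone.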